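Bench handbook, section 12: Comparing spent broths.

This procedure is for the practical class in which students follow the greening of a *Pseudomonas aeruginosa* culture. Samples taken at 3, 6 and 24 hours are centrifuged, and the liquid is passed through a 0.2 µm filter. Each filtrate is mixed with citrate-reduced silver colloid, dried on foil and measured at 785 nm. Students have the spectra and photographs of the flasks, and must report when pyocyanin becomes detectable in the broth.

Spectra can disagree with broth colour when washed cells are dried with silver, because drying appears to release their contents. These drops contain only filtrate, so there are no cells to release anything. Read the spectra as a record of the broth in the usual way.

1. Measure blank colloid and sterile medium prepared like the samples, because medium has bands of its own.
2. Measure pyocyanin added to sterile medium. Its bands are usually quoted near 1350, 1560 and 1600 cm⁻¹, but they need confirming on your colloid.
3. Keep dilution, drop volume and drying time constant, so that the time points are comparable.
4. Average several positions around each ring in triplicate drops, because deposits dry unevenly.
5. Report the earliest sample whose whole pattern matches the standard and stands clear of the medium blank. Expect the result to agree broadly with the greening, although SERS may detect pigment before the eye does.
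6. Use a calibration series if concentrations are wanted, because the signal levels off as the silver surface fills.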